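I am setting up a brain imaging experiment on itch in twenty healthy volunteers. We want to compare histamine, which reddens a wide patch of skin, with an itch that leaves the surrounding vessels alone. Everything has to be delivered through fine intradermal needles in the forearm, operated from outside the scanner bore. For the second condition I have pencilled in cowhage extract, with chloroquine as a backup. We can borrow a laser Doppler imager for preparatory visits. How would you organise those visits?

The most important change comes before the visits, because both of your candidates cause widespread flare when injected. Cowhage earned its reputation on spicules, where vasodilation covers around a square centimetre. Through a needle, expect roughly ten times that area and more pain. The likely explanation, though it is an inference, is that injection reaches deeper mechano-insensitive C-fibres, and recruiting even a minority seems enough. You would be comparing two flaring conditions. Injected chloroquine also tends to hurt more than it itches.

I would proceed this way.

1. Amend your ethics application to use β-alanine at 8.9 mg/mL (100 mM) and BAM8-22 at 0.04 mg/mL (about 20 µM), each in sterile synthetic interstitial fluid at pH 7.4. They mainly activate mechanosensitive C-fibres. BAM8-22 can release mast-cell histamine and leave a small red spot, which does not disqualify this dose. Do not copy spicule-loading recipes, which are 10 and 100 times stronger, respectively.
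2. Using your actual delivery rig, give 50 µL intracutaneously at separate volar forearm sites, at least 10 minutes apart. Include vehicle and histamine.
3. Scan about 4.5 × 4.8 cm from 30 cm at baseline, then at 1.5 and 3.5 minutes.
4. Ask for separate 0–10 ratings of itch and pain every 10 seconds for 6 minutes, since pain would also affect your brain maps.
5. Calculate area as the number of pixels above baseline noise times pixel area, taking the larger of the two scans. Begin with a flare cutoff near 1 cm² and check it against your controls, as purely local responses can run slightly over.
6. Review trials with spreading flare or peak itch below 1, then take the more reliable agent into the scanner.

Support for these doses is limited and comes from healthy skin, so repeat this check if you raise the dose or change the site.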